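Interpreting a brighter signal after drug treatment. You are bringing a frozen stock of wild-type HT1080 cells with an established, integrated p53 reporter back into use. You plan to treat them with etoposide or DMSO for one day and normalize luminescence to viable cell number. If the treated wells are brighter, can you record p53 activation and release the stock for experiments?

Start with the identity of the drug. A p53 reporter can mislead after treatment with intercalators that destabilize nucleosomes, such as CBL0137, aclarubicin or doxorubicin, which turn it on even in cells lacking functional p53. With CBL0137, endogenous targets also rise largely without p53, so qPCR does not settle the matter. Reports from different labs are mixed, and anyone using those compounds should check both readouts in their own matched wild-type and p53-deficient cells.

Your drug is etoposide. It produces DNA breaks by poisoning topoisomerase II, and breaks alone do not cause the p53-independent signal. Etoposide is already known to need p53 to activate this reporter in HT1080 cells, and it serves as a p53-dependent control when other compounds are in question. This stock check therefore needs no knockout arm.

Subtract the reading from cell-free wells, normalize to viable cell number, and compare replicate etoposide and DMSO wells. If the increase is clear and reproducible, record it as p53 activation and release the stock.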